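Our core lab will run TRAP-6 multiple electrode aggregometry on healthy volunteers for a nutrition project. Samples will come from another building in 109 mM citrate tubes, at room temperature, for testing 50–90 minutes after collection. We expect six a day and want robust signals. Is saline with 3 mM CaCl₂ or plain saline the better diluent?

Best answer: Choosing one recipe on general reputation can mislead if your conditions lie outside its best range. Bacterial mutants, for example, can seem unprotected by indole simply because they need a different dose from their parent strain.

For these diluents, the trouble requires very fresh blood. Five minutes after a draw, the TRAP response with calcium is down by about 30%, for unknown reasons, while plain saline already gives its full response and appears to win.

Your youngest sample will be fifty minutes old, and all fall within the 30–120 minutes where calcium is preferred. Go ahead with 154 mM NaCl containing 3 mM CaCl₂. Warm 300 µL, add 300 µL of blood, incubate for three minutes at 37 °C, and record for six minutes after adding TRAP-6.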